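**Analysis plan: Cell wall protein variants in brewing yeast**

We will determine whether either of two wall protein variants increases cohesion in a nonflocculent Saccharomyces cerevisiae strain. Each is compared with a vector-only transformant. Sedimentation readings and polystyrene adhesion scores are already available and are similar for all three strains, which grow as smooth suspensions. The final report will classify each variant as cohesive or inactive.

Declaring the variants inactive now would overlook any attachment that requires tight packing, which neither existing assay imposes. We will therefore centrifuge equal-density suspensions and roll the undisturbed pellets in their supernatant at one gentle speed, sampling the top for OD600. Because suitability for yeast is uncertain, a pilot will establish conditions giving gradual control dispersal. The outcome is the area under each curve, from at least three independent experiments, with lower values suggesting cohesion. "Inactive" requires confirmed surface display and a confidence interval for the difference within a prespecified margin.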